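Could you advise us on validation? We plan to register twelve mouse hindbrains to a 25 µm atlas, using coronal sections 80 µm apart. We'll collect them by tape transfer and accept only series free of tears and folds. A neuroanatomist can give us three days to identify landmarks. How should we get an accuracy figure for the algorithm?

Most people would ask first about damaged tissue, but your acceptance rule covers that. I would look at your standard of truth, which is itself an estimate. Whatever a measurement picks up besides its target gets reported as target. Calipers on a small mouse cheek tumour also enclose normal muscle, and can give a respectable volume with almost no tumour present, however often you measure.

Your landmark distances will similarly enclose the anatomist's mistakes, so you could report a mediocre algorithm when you have a good one.

Her error could be several times its error, though the ratio rests on little evidence, and re-marking won't uncover habitual mistakes. Spend part of her time on a stack whose answer you know. Have her define about twenty atlas landmarks. Reslice the atlas at a typical oblique angle every 80 µm, rotate slices by up to 2.5° and shift them by up to 10 pixels. Add warps from your real registrations, alter the contrast and save every transform. Register with your usual settings, and have her mark the unregistered stack blind, along with several real brains. Publish the simulated annotator, algorithm and combined errors beside the real combined distances, noting that the algorithm's figure is optimistic because the stack shares the atlas's anatomy.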